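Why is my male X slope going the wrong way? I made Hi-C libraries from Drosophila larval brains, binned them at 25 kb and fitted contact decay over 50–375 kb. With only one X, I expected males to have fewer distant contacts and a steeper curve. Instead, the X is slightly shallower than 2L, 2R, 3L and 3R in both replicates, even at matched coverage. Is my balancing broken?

Hi-C records pieces of DNA that lie close together, and on paired fly autosomes those pieces can come from either homolog. Inter-homolog contacts make up more of the signal at larger separations, so removing them on paper does steepen the curve.

Physically removing the partner also lets the remaining fibre refold. Polymer models predict a net flattening with no change in chromatin state, apparently through greater flexibility. Your direction is therefore expected, and a male X slope about 0.1 less negative is typical, probably with help from increased activity.

Matched coverage only deals with depth. Check that your shift exceeds the spread among autosomal arms, survives another normalization and is absent from the female X. Then control for pairing by simulating state-labelled homologs twice, once together with tethers and once apart without them. Keep everything else identical, rerun the dynamics and fit both over your window. Their slope difference estimates what unpairing contributes.

The flexibility has not been measured directly, so also test the model's prediction that your inactive X regions share the shift.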